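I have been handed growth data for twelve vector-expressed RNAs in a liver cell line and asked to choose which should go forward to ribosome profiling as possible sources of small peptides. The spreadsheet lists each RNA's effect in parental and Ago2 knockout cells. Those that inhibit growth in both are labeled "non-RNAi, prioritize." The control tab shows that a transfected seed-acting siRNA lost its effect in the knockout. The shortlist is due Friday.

My shortlist depends on that label, so what supports it? The candidates were expressed, but the only positive control was transfected. An Ago2 knockout can block such an siRNA while leaving expressed shRNAs active, and seed repression can run through other Argonautes. I could be sending RNAi effects into a peptide search. Experience elsewhere is inconsistent, so I need to check this line directly.

I'll request two known seed-acting shRNAs and a scrambled control, with the candidates' vector type, selection and timing. I'll check expression and calculate growth relative to each negative control, separately by genotype.

If both shRNAs stop working in the knockout, candidates that persist have evidence against RNAi and deserve priority. If the shRNAs keep working, this column cannot exclude RNAi. We would need to remove more Argonautes, rerun the controls and measure Ago4, or change lines.

For Friday, I'll relabel them "Ago2 not required here; RNAi possible" and rank provisionally on coding evidence. Persistence doesn't show that they use RNAi either.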